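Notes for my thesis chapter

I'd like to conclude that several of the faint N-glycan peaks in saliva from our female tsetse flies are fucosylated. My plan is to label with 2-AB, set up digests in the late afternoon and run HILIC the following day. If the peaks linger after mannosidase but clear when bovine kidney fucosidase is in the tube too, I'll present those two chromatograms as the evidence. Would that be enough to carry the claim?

Faint tsetse glycans capped with GlcNAc can give exactly that pattern with no fucose at all, so my two chromatograms won't be enough. The fucosidase probably brings a little β-N-acetylglucosaminidase with it.

I need a separate aliquot treated with glucosaminidase only, next to an undigested control. If a peak goes, it has terminal GlcNAc. It could still bear fucose, so I also need its composition from mass spectrometry before digestion. I'll set aside material for both, and claim only the peaks whose compositions show fucose.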